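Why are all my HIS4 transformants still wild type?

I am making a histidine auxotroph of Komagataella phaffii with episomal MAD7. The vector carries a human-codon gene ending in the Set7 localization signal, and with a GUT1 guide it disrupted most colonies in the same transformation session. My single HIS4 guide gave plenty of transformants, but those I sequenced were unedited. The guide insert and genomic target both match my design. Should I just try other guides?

Unedited transformants arise when either the guide or the nuclease construct performs poorly. In this yeast, the construct is the suspect when MAD7 carries the SV40 signal borrowed from Cas9, or when its coding sequence has never been tested with its signal. Yours uses Set7, and that exact pair edited GUT1 well in the same session. So yes, keep the vector and change the guide. MAD7 guides often fail, so design about six across the early coding region, retain your GUT1 control, and sequence the histidine-requiring colonies.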